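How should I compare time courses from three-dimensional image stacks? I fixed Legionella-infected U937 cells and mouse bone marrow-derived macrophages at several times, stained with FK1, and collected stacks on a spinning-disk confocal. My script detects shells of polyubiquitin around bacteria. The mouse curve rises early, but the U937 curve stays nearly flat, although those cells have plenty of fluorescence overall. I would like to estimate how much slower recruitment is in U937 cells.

Hold off on fitting a delay until you know that the script can find a shell in U937 cells. A shell must stand out from its surroundings, and FK1 labels polyubiquitin throughout the cytosol. Confocal sectioning rejects out-of-focus light but retains the stained cytosol beside the vacuole. Extra time points will share any resulting bias.

Intact preparations generally work for both your hosts, with something like 55–80% of wild-type vacuoles positive. Some labs encounter masking in U937 and others do not, while the evidence in Drosophila Kc167 is too thin to settle it. Test it on your own microscope.

First, run wild-type and translocation-defective dotA infections in intact cells of each type, at a time when mouse shells are obvious. If the strains separate cleanly in both, continue with intact stacks.

Next, with acquisition matched and no saturation, compute (rim mean − adjacent cytosol mean) / cytosol standard deviation. Would the intensity that a mouse shell adds be detectable against U937 cytosol? Use fully stained samples, since omitting the primary removes this background.

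If the positive control is buried, isolate vacuoles from both hosts identically at each time point. Disrupt the cells gently in cold, isotonic, detergent-free buffer with protease inhibitors and the deubiquitinase inhibitor N-ethylmaleimide, watching breakage by microscopy. Clear nuclei and whole cells at low speed. Spin the postnuclear supernatant onto coated coverslips before fixing and staining.

Have the script select vacuoles by bacterial and membrane markers alone, rejecting bare bacteria. Measure at least 100 per replicate and let dotA define the cutoff. To catch handling artifacts, make sure that isolation leaves mouse scores similar and dotA negative. Treat these controls, the buffer, and the formula as general practice, since this is not a validated protocol.

Finally, compare the curves. Convergence after isolation suggests masking. A lasting gap warrants looking at timing, membrane damage, ubiquitination, and selective vacuole breakage. Seeing masking does not establish equal recruitment or let you rescale the old curve. While the control is hidden, label intact U937 recruitment as not reliably assessable.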